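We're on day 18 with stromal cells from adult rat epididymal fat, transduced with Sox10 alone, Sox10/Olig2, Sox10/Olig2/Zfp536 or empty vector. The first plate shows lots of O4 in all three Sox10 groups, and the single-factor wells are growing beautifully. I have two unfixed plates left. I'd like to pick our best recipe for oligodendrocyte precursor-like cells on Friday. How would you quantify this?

Postpone Friday's decision, because conversion takes three to four weeks to begin showing. Growth and O4 are what Sox10 produces even when reprogramming stalls. Fix one remaining plate at week four and the other at week six, then stain for myelin-associated glycoprotein (MAG), which is missing from untreated cells and emerges early here. Skip CNPase, O1, MOG and MBP, as your starting cells already express them. Threshold against empty vector, count small, branched, MAG-positive cells per hundred intact nuclei across each well, and choose the recipe that most clearly beats Sox10 alone.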